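Shortening a peptide while keeping its power to stimulate T cells is the aim of the first method I read today. Cutting to two residues before the core that sits in the presenting MHC molecule can weaken the response, possibly because the outlying residues steady the binding.

The second simplifies mass spectra by trimming a protein's sugars. In one antitrypsin variant, a fucose favours binding to elastase, but the advantage disappears when the chain tips go, probably because it works by positioning them. In both, the supposedly important piece stays and loses its support.

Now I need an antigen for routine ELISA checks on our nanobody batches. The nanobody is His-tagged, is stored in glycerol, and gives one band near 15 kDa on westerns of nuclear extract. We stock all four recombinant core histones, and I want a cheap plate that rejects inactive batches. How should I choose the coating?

Picking one purified protein would be my version of trimming. Binding that relies on neighbours fades without them. A lone histone corresponds to the bare peptide core, and its partner to the discarded flanks, so I could end up rejecting good batches.

Unlike those experimenters, I might not notice removing anything, since the western seems to have separated everything already. Yet a nanobody can give one clean band and bind only the H2A–H2B dimer, probably because the overlapping histones reunite on the membrane.

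I'll first blot each histone alone, beside H2A plus H2B, H3 plus H4, and all four, at 0.5–1 µg each. If only a pair reacts, I'll confirm by overlaying each blotted subunit with its soluble partner, and by ELISA on singles and complexes. That pair will then be my coating.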